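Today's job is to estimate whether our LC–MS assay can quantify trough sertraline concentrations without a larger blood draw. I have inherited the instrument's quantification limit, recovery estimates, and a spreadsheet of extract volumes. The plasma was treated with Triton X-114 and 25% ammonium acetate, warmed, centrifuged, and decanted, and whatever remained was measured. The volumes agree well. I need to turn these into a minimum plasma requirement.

My estimate depends on those volumes being surfactant alone. With this much salt, the surfactant can have aqueous liquid both above and below it, and decanting leaves the lower portion behind. That would understate the achievable preconcentration by a factor of 1 + Vlower/Vsurfactant, and I might request blood we do not need. The spreadsheet cannot settle this. I will prepare fresh tubes, decant, remove any bottom aqueous layer by microsyringe, and measure the extract before dilution. I will base the plasma requirement on that corrected preparation, allowing for recovery and added solvent.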